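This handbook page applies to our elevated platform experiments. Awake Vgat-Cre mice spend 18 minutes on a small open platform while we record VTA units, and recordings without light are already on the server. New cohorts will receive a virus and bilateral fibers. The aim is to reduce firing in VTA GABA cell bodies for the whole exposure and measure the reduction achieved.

1. **Choose eNpHR3.0.** This decision matters most. It can keep these neurons suppressed for roughly half an hour, while eArch3.0 may weaken inside the first minute and produce a false negative. Arch's large currents and halorhodopsin's reputation for inactivation come from other preparations and do not settle what lasts here. The reason for the difference is unknown.

2. **Inject Cre-dependent AAV5-eNpHR3.0 into both sides of the VTA.** Use about 0.5 µL per site and allow four weeks or more for expression to build.

3. **Start at about 10 mW of continuous 532 or 561 nm light.** Use 200 µm, 0.22 NA fibers. Match power and duration in fluorophore-only mice to control for heating. Adopt a lower power only after showing that its effect lasts.

4. **Find responsive units in optrode pilots.** Give one-second pulses ten seconds apart. Keep units whose decrease exceeds 95% of the differences from shuffled light-on and light-off bins. This shows only that they respond.

5. **Illuminate for all 18 minutes.** The opsin evidence is slim and other labs report mixed outcomes, so verify it on your rig. Calculate 100 × light-on firing / light-off firing in five-second bins for the first minute, then one-minute bins, because averaging hides fading. Take both rates on the platform, since stress alters firing.

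6. **Test every bin against 100%.** Use one-sample tests with Bonferroni correction, and confirm that late and early suppression are similarly deep. A climb toward 100% means that the cells are escaping. Downstream signals offer support only in states where they depend on these neurons.

7. **Record beyond light offset if a behavioral test follows.** Chloride loading and rebound remain possible.

8. **Describe the result as suppression.** Complete silencing is not assured. Terminals, other cell types and sessions over 30 minutes each need their own validation.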